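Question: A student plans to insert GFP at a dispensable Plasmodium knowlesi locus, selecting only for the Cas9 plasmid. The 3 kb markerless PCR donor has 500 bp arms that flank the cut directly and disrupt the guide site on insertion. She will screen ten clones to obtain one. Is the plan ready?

Model answer: Her screen relies on a customary yield, and customs can mislead outside their source, as when human serum leads researchers to overrate a cholesterol transporter's contribution with mouse serum. In this parasite, the trouble comes from importing a steep penalty for distance. Arms 5 kb away actually give roughly 14% editing at 400 bp and 55% at 800 bp, so lengthening them should precede adding a guide.

Her arms adjoin the cut, so no distance penalty enters the estimate. In that position, 400 bp already gives about three quarters edited, and doubling it adds little. The plan is ready. She should keep her donor and guide, and genotype the ten clones as usual.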